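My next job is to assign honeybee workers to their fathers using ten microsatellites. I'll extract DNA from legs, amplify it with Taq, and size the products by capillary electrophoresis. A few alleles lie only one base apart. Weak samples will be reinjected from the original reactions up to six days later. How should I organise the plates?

Those reinjections assume that a mixture full of active ingredients will stay as I left it. Usually such a mixture keeps moving, with less of the initial form each day. Isolated pancreatic acinar cells pose that problem: in warm culture they lose their identity before a label that depends on it can take hold.

My perishable property is fragment length. A-tailed products can pick up a further untemplated base, probably because Taq is still working, and the longer peak can eventually take over. A rerun worker might then appear to have a different father. Refrigeration rescues the acinar cells, but only slows this addition.

I don't know whether these bee primers are prone to it, so I'll take the first injection's aliquot immediately and bring the rest to 3 mM EDTA to tie up the magnesium. I won't boost weak reactions with extra Taq, which promotes the addition. For a few bees I'll also keep untreated product, and compare both versions with the fresh trace on day six. If anything shifts, the fresh call stands.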